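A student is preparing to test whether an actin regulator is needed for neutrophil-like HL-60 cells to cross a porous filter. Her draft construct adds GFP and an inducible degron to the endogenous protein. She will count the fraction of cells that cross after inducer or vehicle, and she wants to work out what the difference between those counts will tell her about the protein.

Let crossing be f(a), where a is protein activity, and let tagging preserve a fraction k. The parent gives P = f(a), vehicle gives V = f(ka), and complete depletion gives I = f(0). Her difference is therefore V − I = (P − I) − (P − V), the true contribution minus the tagging loss.

If GFP pushes ka below what crossing requires, V approaches I despite perfect degradation. Size is the likely, unproven culprit, so she should use a minimal degron with HA, select with a separate marker, immunoblot for depletion, and confirm V ≈ P on these filters.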